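Where does a signal go when the model has no place for it? When fluorescent proteins refold, part of the recovering light probably reflects immature molecules completing their chemistry. A folding-only model absorbs this as slower folding. Measuring maturation separately helps to identify the extra phase.

When viral lineages are counted in wastewater, real genomes carry mutations absent from their reference patterns. The fit accommodates these by moving abundance between relatives, and more reads do not help. In both cases, the listed components inherit the unlisted ones.

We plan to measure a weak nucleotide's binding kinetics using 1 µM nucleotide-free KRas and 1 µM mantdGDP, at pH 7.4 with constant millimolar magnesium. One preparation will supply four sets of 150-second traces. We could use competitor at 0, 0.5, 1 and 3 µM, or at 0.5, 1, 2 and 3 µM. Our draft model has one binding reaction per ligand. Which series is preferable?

The draft declares the starting population uniform, so hidden variety would surface as altered rate constants.

| Case | Left out | What absorbs it |
|---|---|---|
| Refolding | Probable maturation | Folding rates and shares |
| Wastewater | Extra mutations | Lineage proportions |
| KRas | Protein not yet able to bind | Competitor rates |

The expected result is too high an on-rate, with too low an off-rate if the protein converts more slowly than competitor is replaced.

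Choose the first series. KRas can give a slow rise even at zero competitor, which suggests that 20–30% starts in a non-binding state. That trace shows the protein's behaviour without any replacement. Fit it numerically to one-step binding over the whole 150 seconds, looking for a rise beyond the expected hyperbolic tail. If none appears, keep the draft. Otherwise, add slow, reversible conversion, let the competent fraction vary from an initial 0.75, and require one parameter set to describe all four conditions.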